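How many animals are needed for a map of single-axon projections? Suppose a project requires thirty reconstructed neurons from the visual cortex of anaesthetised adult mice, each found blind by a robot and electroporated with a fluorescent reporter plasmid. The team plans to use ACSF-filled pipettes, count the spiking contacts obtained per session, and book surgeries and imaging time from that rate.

A spiking contact shows that a neuron was found, and says nothing about whether the pipette solution supports transfection. In blind electroporation of mouse visual cortex, ACSF and saline detect neurons but fail to label them. A schedule built on ACSF contacts would therefore book imaging time for brains with no axons to trace, and adding animals would not rescue it.

Change the fill first. Potassium gluconate internal solution does give labelled neurons in this area. Make it with 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm, omitting nothing. Include 0.1–0.2 µg/µl plasmid and 250 µg/ml Alexa-594, and filter at 0.2 µm.

Then budget from labelling yield, which is roughly one neuron per six penetrations with ordinary patch pipettes and untuned pulses. Thirty labelled cells call for about 180 penetrations, plus your usual allowance for incomplete reconstructions. Divide that total by the penetrations you can make per mouse at about 200 µm spacing, and book that many surgeries with internal solution.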